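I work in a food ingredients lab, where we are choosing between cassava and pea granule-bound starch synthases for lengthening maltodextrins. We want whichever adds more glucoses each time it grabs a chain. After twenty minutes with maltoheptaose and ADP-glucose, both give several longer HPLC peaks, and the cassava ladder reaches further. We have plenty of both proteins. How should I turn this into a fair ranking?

Most people would count products with more than one added glucose and score the excess over a Poisson prediction. That treats maltoheptaose and its products as equally reactive. Yet barley's enzyme speeds up about threefold between seven and eight residues. It looks distributive below that point, accumulates seven-residue chains, and appears processive above it. Such a jump alone roughly triples early second additions, so your ranking might only reflect where each enzyme speeds up.

First, map both enzymes across all available lengths by coupled ADP detection, with 10 mM acceptor and 1 mM ADP-glucose. The barley switch is inferred from one enzyme's products, and yours could lie elsewhere or be absent. Also collect relative rates, k, below acceptor saturation.

Second, and most importantly, pick an acceptor at or past both jumps, trying eight to ten residues initially. Run maltotriose too, to expose any change in behavior. Add soluble starch synthase I reactions to show what distributive products look like.

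Third, combine 5 mM acceptor with 7.5 mM donor and withdraw aliquots from a few percent conversion onward. Maltotriose may need many hours. Ignore anything collected after the donor is spent, since reversal can rearrange lengths. Watch for growing peaks smaller than your starting sugar.

Fourth, convert peak areas to molar concentrations, c, and give each enzyme its own distributive baseline using dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Carry the last measured k forward to longer chains, then try higher and lower values. Compare at equal glucose incorporated.

Fifth, inspect early samples for a tail beyond that baseline while starting sugar still outnumbers its first product.

Finally, on the long acceptor, extrapolate the share of products extended at least twice back to zero conversion. Rebinding contributes nothing at that limit, so rank the enzymes by their intercepts. Quote the acceptor length with the ranking, and recheck it if your feedstock contains amylopectin.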